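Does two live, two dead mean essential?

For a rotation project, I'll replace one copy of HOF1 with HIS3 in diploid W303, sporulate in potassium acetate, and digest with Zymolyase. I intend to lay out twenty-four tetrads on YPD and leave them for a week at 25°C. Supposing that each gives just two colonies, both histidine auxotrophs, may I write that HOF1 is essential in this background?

Best answer. You would be turning death on one kind of plate into a claim about the gene in general. Lowering the temperature seems to give a mutant every chance, but a safe temperature isn't necessarily safe across media, and rich agar can be the harsher choice.

Your plates are a known example, although the reason is unknown. W303 hof1Δ spores die on YPD at 25°C, whereas most make colonies on synthetic glucose medium at 25°C. So expect exactly the pattern you describe, and expect it to make a dispensable gene look essential. All it would establish is that the mutant dies under those conditions.

Put your tetrads directly onto synthetic complete agar with 2% glucose, making sure it contains adenine, tryptophan, leucine, histidine and uracil. Don't drop the histidine to select your deletion, because you need the wild-type sisters for comparison. Stay at 25°C or just below, as the spores fail at 30°C even on this medium. Look for small colonies over four to seven days, and score them on synthetic plates lacking histidine. Mutants should be nearly as numerous as their sisters. Keep them on synthetic medium from then on.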